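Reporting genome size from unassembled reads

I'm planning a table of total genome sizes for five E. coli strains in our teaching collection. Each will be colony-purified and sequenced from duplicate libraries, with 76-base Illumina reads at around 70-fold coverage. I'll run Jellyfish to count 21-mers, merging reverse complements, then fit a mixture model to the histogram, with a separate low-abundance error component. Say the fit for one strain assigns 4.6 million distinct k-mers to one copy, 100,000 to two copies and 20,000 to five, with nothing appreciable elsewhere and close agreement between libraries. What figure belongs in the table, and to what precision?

Enter **4.9 Mb**, labelled as a k-mer estimate and given to the nearest 0.1 Mb.

Each distinct k-mer contributes one position for every copy present, so the total is 4,600,000 + (2 × 100,000) + (5 × 20,000) = 4,900,000 bases. The unweighted 4.72 million would count each repeat only once. Reverse complements are already merged, so there is no need to halve the result, and the error component stays out of the sum.

Would another k-mer length give a different size? Longer k-mers would move some sequence from the repeated classes into the single-copy class, but one k-mer counted twice and two counted once contribute equally. The weighted total therefore stays essentially the same. With about two trillion possible canonical 21-mers against five million positions, chance matches are also negligible.

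Two significant figures suit the result because agreement between libraries shows repeatability, while coverage bias and model fitting can shift both estimates slightly. A footnote stating k = 21 and that repeats are counted by copy number completes the entry.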